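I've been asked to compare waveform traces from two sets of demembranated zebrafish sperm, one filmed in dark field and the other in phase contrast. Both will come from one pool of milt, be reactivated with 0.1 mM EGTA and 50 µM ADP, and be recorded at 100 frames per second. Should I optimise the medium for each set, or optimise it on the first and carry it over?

Variation between males is the obvious objection, but pooling removes it. What makes me pause is tuning on one group and then judging another. When groups have different optima, the second looks worse than it should.

Here that would take a difference such as calcium. More ATP makes zebrafish sperm beat faster but starts fewer of them, especially at pCa 4, where 150–200 µM can stop them all, for reasons unknown. With a calcium group, I would choose ATP in calcium, working up from 50 µM.

But both my sets are in EGTA. They are the same cells in the same solution, and changing the optics can't give them different ATP requirements. I'll optimise once, in EGTA, and use that medium for both.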